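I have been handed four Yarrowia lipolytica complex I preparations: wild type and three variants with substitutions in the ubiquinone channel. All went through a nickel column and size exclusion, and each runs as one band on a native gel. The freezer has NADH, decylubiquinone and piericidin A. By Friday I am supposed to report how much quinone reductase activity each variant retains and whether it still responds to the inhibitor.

I should measure these rates with deamino-NADH (dNADH), even though the enzyme is purified. Yarrowia has an alternative NADH dehydrogenase, NDH2, which can survive both columns and escape notice on a native gel. It reduces decylubiquinone with NADH and ignores piericidin, so a dead variant could look both active and resistant. Complex I oxidizes dNADH, whereas NDH2 essentially does not.

Could I just correct the NADH rates? Carryover varies between preparations, a no-enzyme blank contains no contaminant, and subtracting the piericidin-insensitive rate could erase real resistance in a channel variant. So I will order dNADH and do the following.

1. I will check each preparation by SDS-PAGE for an extra band near 60 kDa, which mass spectrometry can identify.
2. I will make 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS, and hold it at 32 °C.
3. I will add enzyme to 0.5 µg/mL and decylubiquinone to 200 µM, with and without 1 µM piericidin A.
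4. I will start with 200 µM dNADH and run NADH alongside. Piericidin-insensitive activity seen only with NADH will point to NDH2.
5. I will fit the linear fall in A340 minus A380. Activity in µmol/min/mg is |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × path in cm × enzyme in mg/mL).

Inhibited wild type gives me my baseline, which may be around 0.5 µmol/min/mg. A dNADH rate that matches it and does not fall with piericidin is background. I must not normalize that to complex I content, because doing so can turn background into apparent residual activity. Only an inhibited dNADH rate clearly above baseline would suggest resistance, and I would confirm it by titration.

If a variant is inactive, I still cannot call its residue catalytic without spectroscopic or structural support.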